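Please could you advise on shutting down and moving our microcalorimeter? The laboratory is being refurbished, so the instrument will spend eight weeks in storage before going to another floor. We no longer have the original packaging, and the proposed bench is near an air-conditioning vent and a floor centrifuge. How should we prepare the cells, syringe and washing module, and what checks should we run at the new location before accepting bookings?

Store it clean and dry, and ask for another bench, because draughts and vibration both degrade the baseline. Contact the manufacturer now about a crate, transport locks and model-specific storage instructions.

1. Record water-into-water and calcium-EDTA runs as benchmarks. Back up the computer and photograph the connections.
2. Clean the sample cell with the approved detergent, typically 20% Contrad 70 at 60 °C for up to an hour. Cool, rinse thoroughly, then empty, dry and cover both cells.
3. Rinse the syringe with water and methanol, dry it and box it separately with the needle protected. Order spare plunger tips.
4. Flush the washing module with water, then methanol if permitted, then air. Empty the bottles and cap the lines.
5. Pack it upright, bagged with desiccant, in a rigid box with about 10 cm of foam all round. Store at room temperature, away from building dust.
6. After moving, let it acclimatise overnight before unwrapping. Level it, reconnect, fill both cells with degassed water and check a wash cycle for leaks.
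7. Once equilibrated, repeat both benchmarks with the centrifuge and air conditioning running. Accept bookings when noise meets specification and stoichiometry and enthalpy are within about 5% of their earlier values.

If that bench is unavoidable, deflect the vent, use a separate electrical circuit and schedule spins outside titrations.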